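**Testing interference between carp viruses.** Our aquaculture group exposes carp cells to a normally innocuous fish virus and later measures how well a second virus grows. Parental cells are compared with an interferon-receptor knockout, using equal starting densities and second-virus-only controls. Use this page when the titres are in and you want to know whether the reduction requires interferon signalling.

1. Withhold any claim that the receptor is unnecessary. An innocuous virus may injure defenceless cells after plating, lowering yields while second-virus-only controls look normal.
2. Run first-virus-only and mock wells until collection, then use microscopy and MTT. This precaution is extrapolated from insect cultures and needs testing in carp.
3. Express each infected signal as a percentage of its own line's mock, because baselines differ.
4. Interpret the knockout only when both lines are similarly healthy, since injury can substitute for the interference it has lost.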